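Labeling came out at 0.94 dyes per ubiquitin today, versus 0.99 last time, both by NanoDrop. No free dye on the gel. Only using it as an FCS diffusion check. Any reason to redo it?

No, go ahead and use it. A difference between 0.94 and 0.99 is within the uncertainty of a NanoDrop labeling estimate, especially for ubiquitin, which absorbs so weakly at 280 nm that the dye correction strongly affects the result.

Even if the difference were real, unlabeled ubiquitin is invisible in FCS and won't change the diffusion time. Free dye is what would matter, and your gel is reassuring on that.

Run it at roughly 1 to 10 nM, with about 0.01% Tween 20 to limit sticking. Under the same settings, expect a single diffusing component with a diffusion time around three times that of a typical free dye.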